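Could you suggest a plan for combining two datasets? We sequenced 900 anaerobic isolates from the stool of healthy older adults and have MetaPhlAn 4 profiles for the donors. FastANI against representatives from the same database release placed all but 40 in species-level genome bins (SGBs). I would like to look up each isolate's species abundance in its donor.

Check what MetaPhlAn calls these genomes before merging. Its markers can place a whole bin under another SGB despite the matching release, giving you false absences or wrong abundances.

Take a few random genomes from every bin, strong matches included, plus the 40 unassigned. Simulate reads from each separately at tenfold coverage and your stool read length, then profile with the donors' version, database and settings.

Keep agreeing labels and adopt MetaPhlAn's wherever a bin consistently differs. For mixed bins, test and assign every member individually. Give the 40 their profiler labels, drop any still unassigned, and then merge.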